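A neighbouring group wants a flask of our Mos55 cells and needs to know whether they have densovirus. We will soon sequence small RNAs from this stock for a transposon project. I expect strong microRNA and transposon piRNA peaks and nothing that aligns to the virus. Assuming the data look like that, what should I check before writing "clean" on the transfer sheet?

The natural first move is to check library quality and, if the host small RNAs look good, trust the lack of viral reads. But those peaks show only that the library worked. A Mos55 stock can be positive for densovirus by RT-PCR with no detectable densoviral small RNAs, while another positive stock makes abundant viral piRNAs. You need to test the cells you are sending.

1. Extract total RNA and set up three aliquots. Leave one untreated, give one DNase I and give one RNase A. This matters because densoviral DNA can come through an RNA extraction.
2. For each digestion, incubate 10 µg of RNA at 37°C for 30 minutes. Heat to 65°C, extract with phenol–chloroform and precipitate with isopropanol.
3. Reverse-transcribe with random primers. Amplify two separate regions of the virus and a host control, such as a ribosomal protein gene.
4. Run a known positive to show that the viral assays work, a no-template control to reveal contamination, and a control without reverse transcriptase to reveal amplification from DNA.
5. Confirm that the two viral amplicons agree. A product that persists after DNase and appears only with reverse transcriptase indicates viral transcripts. A product that persists after RNase indicates DNA, which you can also check by PCR on a DNA extract.
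6. Give infection status and small RNA response their own lines on the sheet. If it must go out with only the empty library behind it, write "undetermined; no viral small RNAs detected."

Another laboratory's result for Mos55 cannot substitute for yours, because stocks can differ in culture history and resident viruses.

Leave "clean" off the sheet. A negative RT-PCR with working controls earns "densovirus not detected," and a confirmed positive means you send the flask marked as infected, whatever the sequencing shows.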